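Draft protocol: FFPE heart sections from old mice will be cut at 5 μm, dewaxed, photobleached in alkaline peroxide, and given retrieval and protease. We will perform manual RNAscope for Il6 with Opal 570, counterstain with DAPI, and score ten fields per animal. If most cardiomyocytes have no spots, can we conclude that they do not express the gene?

Comments: The draft gets an aggressive treatment over with before any label is present, apparently assuming that labels couldn't endure it. Interlocked or anchored structures often do, and avoiding the exposure may buy nothing. In splicing research, for example, a protein complex locked around RNA stays put in a detergent that removes looser partners.

The corresponding structure here is the amplification tree built on each transcript. In human kidney tumor, these trees still give countable spots after bleaching, whereas bleaching ahead of the probes impairs staining, probably because alkali attacks the RNA. That is a qualitative finding from automated staining, but I suspect the same in heart. Empty cardiomyocytes could therefore reflect lost targets, and wouldn't establish that Il6 is silent.

Please move the bleach and test the new order:

1. Complete normal pretreatment, hybridization and AMP1–3, then rinse in PBS.
2. Before any HRP reagent or Opal, immerse the slides in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH, on a white lightbox for 30 minutes.
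3. Wash well in sterile deionized water, then wash buffer, and develop.
4. Image bleached and unbleached adjacent controls identically. Proceed if background falls, PPIB counts hold and dapB stays essentially blank.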